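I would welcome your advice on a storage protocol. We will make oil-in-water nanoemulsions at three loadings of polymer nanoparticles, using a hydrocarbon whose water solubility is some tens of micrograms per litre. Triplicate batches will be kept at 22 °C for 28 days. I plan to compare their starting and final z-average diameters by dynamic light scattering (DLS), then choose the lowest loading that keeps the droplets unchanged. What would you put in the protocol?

The most important addition is analytical centrifugation, beginning while the batches are fresh. With n-dodecane and PGMA–PTFEMA particles, Ostwald ripening carries oil from smaller droplets into larger ones during storage, but the z-average can inexplicably stay near its starting value. Polydispersity meanwhile grows to about double within a month. This occurs across a range of particle loadings, so a comparison like yours could pass all three while all three coarsen. I would not assume that your materials do the same, but your oil is soluble enough to warrant finding out.

1. On day 0, measure every batch by both techniques. Save the polydispersity as well as the z-average, and use the triplicates to establish normal scatter.
2. Centrifuge samples containing 1.0% v/v droplets in 2 mm cells. Take 200 profiles, one every 10 s, at 500 rpm, and do the same at 1000, 2000 and 4000 rpm.
3. Set the droplet density to that of your oil. As this makes no allowance for the particle coating, compare each formulation with its own starting point.
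4. On day 28, repeat both measurements with the same settings.
5. Lay each aged volume-weighted distribution over its fresh counterpart. Check whether it has moved upwards in size, developed a coarse tail or split into two populations.
6. Report the mean and standard deviation of each distribution. Treat an increase in width or coarse fraction that exceeds the triplicate scatter as a real change, even when the z-averages match.

Should you lack the instrument, start with DLS polydispersity and light microscopy, bearing in mind that droplets much below a micrometre will escape the microscope. For any formulation where centrifugation and DLS agree, later 28-day checks can use DLS with polydispersity.

Choose the lowest loading whose full distribution holds steady, and reformulate if none of the three does.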